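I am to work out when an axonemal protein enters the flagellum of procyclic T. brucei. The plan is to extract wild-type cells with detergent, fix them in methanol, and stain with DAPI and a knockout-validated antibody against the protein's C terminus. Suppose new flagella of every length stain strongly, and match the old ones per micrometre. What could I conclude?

Cross-reaction is the obvious worry, but the knockout validation answers it.

I would be reading a timetable from a label, which misleads if labelling changes the timetable. In this organism, endogenous C-terminal tagging can make a late axonemal protein appear equally in both flagella, perhaps by replacing the regulatory 3′ untranslated region or upsetting protein contacts. Either route requires the cell to build its flagellum with an altered gene or protein.

My cells are wild type. The antibody meets the C terminus only after fixation, when incorporation has already stopped, so it cannot have hurried anything along.

I'll proceed as planned, comparing background-subtracted intensity per unit length in the posterior, new flagellum with that in the old. Ratios near one throughout growth would support incorporation of the native protein during assembly.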